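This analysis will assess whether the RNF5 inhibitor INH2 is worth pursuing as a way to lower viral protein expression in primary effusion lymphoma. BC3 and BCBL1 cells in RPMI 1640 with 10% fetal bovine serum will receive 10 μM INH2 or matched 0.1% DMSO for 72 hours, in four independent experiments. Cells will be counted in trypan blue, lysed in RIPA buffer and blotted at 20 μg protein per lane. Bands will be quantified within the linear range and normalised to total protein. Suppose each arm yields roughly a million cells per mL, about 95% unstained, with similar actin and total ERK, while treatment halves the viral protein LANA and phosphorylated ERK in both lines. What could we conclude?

Three days of drug could lower LANA and phospho-ERK simply by making the cells sick. To halve both, though, that sickness would have to be substantial, and it should cost these rapidly dividing cells some growth or viability. Trypan blue alone misses early apoptosis and arrest, but you also have matching cell yields, actin and total ERK. Mild stress remains possible, but general poisoning is an unlikely explanation.

If the result later proved wrong, one step your controls couldn't see would be extraction. LANA is bound to chromatin, so it could shift into the RIPA pellet while total protein looked normal. The drug would have to halve its recovery in both lines without visibly disturbing the cells, which seems unlikely. Lysing one set directly in SDS sample buffer would settle it cheaply.

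The more plausible way to go wrong is in attributing the effect to RNF5. A single compound at 10 μM can hit other targets, and neither DMSO nor a second cell line would reveal that. This limits the mechanistic claim but leaves the observation intact.

You could conclude that INH2 roughly halves LANA and ERK phosphorylation in two lymphoma lines without overt toxicity, which makes it worth pursuing for your stated purpose. You would not yet have shown that other viral proteins fall, that lower ERK activity causes the LANA drop, or that the drug restrains growth. Next, run a dose response and test whether RNF5 knockout reproduces the effect and removes any further response to INH2.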